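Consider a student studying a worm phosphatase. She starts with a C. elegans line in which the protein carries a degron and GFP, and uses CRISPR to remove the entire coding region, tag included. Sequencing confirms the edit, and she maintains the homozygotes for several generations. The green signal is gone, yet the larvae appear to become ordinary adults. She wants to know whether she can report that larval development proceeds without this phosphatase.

Ask first how the protein was removed. When we remove it with auxin and wild-type TIR1, a dark but healthy worm deserves caution. IAA and K-NAA can give different phenotypes, and fluorescence does not predict the stronger one, so we try each at 4 mM before believing a negative.

This student, however, has deleted the gene. No ligand has to reach any cell, and there is no protein left to degrade. The mothers were homozygous too, so they supplied none through the egg. Comparing auxins would tell her nothing, and she should do the ordinary comparison of mutant and parent.

First, she grows both lines at the same temperature, with plenty of the same food, because starvation and temperature alter developmental timing.

Second, she synchronizes them, for instance by letting adults lay eggs for a couple of hours and then removing the adults. She counts the hatched larvae, aiming for at least 100 per line, so that any later losses will be noticed.

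Third, she records their stages every day through day four. That gives a slow animal time to distinguish itself from an arrested one. Percent arrest is the number that remain stalled as larvae, divided by the number scored, times 100. She records deaths separately.

Fourth, she examines the adults, including their gonads, since reaching full size does not guarantee that every organ formed properly.

Finally, she repeats the comparison on independent days to see that the answer holds.

If the deletion line keeps pace with its parent and looks normal, the straightforward reading is correct. The phosphatase is not required for larval development under these culture conditions. It may matter under stress, or share its job with a related enzyme, but those are new questions. She can report the answer to the one she asked.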